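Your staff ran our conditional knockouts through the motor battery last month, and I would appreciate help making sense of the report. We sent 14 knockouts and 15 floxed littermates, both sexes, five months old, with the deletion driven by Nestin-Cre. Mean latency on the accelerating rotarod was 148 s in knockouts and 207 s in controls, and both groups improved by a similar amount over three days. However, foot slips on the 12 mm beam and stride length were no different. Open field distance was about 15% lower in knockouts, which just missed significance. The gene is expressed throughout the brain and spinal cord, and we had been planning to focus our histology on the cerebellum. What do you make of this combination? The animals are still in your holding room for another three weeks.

My best bet is reduced strength or endurance. Normal foot placement, stride and learning argue against marked cerebellar dysfunction, and the lower activity would fit, although it is only a trend. In order, I would check these possibilities:

- Weakness or fatigue should show in grip strength, inverted grid hanging and a prolonged rotarod run at a modest fixed speed, around 12 rpm. Late falls suggest fatigue.
- If only falls were timed, controls may simply have clung and ridden around longer. Rescore any video or rerun, recording time to first passive rotation, time to fall and rotation count. A gap arising after the first rotation suggests reduced ability or motivation to hold on.
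- Body weight affects latency, so reanalyze with weight and sex included.
- Mild incoordination can be missed on a 12 mm beam. Extra slips on a 6 mm beam with normal strength would support your cerebellar plan.
- Nestin-Cre alone affects growth and some behaviors, which floxed littermates cannot control for. Add Cre-only mice now or in the next cohort.
- Low motivation becomes likelier if everything else is normal, so watch for jumping or giving up.

Book weights, grip, hanging and the narrow beam this week, then the rotarod runs next week, leaving the third for repeats and tissue collection.

Keep the cerebellum, but also take the remaining brain, lumbar spinal cord, sciatic nerve and hindlimb muscles for motor neuron counts, neuromuscular junction staining and fiber size. Weigh and freeze one leg's muscles before perfusing fixative, since fiber typing works best on unfixed tissue.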